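Read a serum ANGPTL3 result as the amount of active lipase inhibitor, and you will overshoot. This protein works as a three-chain assembly, but ordinary antibody assays also count its abundant, apparently inactive single chains. A detector can identify a molecule correctly while lumping together populations you need to distinguish.

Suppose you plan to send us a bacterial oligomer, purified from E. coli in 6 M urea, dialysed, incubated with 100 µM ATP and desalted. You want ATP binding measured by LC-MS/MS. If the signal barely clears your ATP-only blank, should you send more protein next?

Our instrument likewise merges identical molecules with different histories, so any unintended supply swells the result. Your added ATP corresponds to the active assemblies, and ATP already on the protein to the single chains. More protein would raise both, making false binding look more convincing. Unlike the ANGPTL3 forms, these cannot be separated by a more selective detector, so you need another sample.

Protein can retain ATP and ADP, probably from the host, despite urea and lengthy dialysis. This rests on traces in one protein, but your signal would be small too. Send us same-batch protein that never received ATP, plus buffer alone, both desalted identically, with recovered protein amounts. We will subtract that baseline per monomer and report binding only where the gain exceeds replicate uncertainty.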